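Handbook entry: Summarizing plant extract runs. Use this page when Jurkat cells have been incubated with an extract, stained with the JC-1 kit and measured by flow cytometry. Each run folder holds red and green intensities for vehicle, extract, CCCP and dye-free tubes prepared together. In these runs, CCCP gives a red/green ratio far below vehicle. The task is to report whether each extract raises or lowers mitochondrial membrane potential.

A JC-1 ratio indicates direction only if known depolarization lowers it in the cells being tested.

1. Look at CCCP first, because in *Prototheca wickerhamii* this uncoupler can raise the ratio, making direction unreadable. In these Jurkat runs it lowers the ratio, so that concern does not apply.
2. Subtract background and divide each extract's red/green ratio by the vehicle ratio, so that runs share a baseline.
3. Interpret as usual, since the control supports it. Values clearly below 1 are consistent with depolarization, and values clearly above 1 with hyperpolarization.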